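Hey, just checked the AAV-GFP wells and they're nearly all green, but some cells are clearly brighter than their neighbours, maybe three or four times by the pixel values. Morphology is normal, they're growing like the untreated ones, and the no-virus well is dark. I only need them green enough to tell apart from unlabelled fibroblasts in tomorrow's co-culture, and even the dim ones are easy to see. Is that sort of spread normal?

Yes, that's completely normal. Cells take up and express different numbers of AAV genomes, so a three- or fourfold spread is modest. With healthy growth, a dark control and even the dim cells easy to see, you're fine to go ahead tomorrow.

Rinse the cells two or three times before mixing so that leftover virus doesn't label the fibroblasts. Set your exposure and threshold using the dimmest green cells and a fibroblast-only well, so that dim cells aren't counted as fibroblasts.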